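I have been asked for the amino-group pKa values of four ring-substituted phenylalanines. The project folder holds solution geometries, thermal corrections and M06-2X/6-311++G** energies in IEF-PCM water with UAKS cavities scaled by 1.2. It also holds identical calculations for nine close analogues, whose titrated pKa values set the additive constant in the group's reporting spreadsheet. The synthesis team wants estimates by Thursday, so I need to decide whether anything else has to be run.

Is there a reason to change the solvent model? There would be if I were reporting unfitted values against computed water and hydronium. In that case IEF-PCM with these cavities can run about two units high, apparently in part because of how it treats electron density outside the cavity. I would then use D-PCM with explicit escaped-charge compensation, through ICOMP=4 and G03Defaults.

But our spreadsheet fits its constant to measured analogues. Any shift shared by these amino groups goes into that constant, along with the error in the proton reference. Once an offset is fitted, IEF-PCM can do as well as D-PCM or better, so I will keep the existing energies.

For each compound I will take G(base) − G(acid) in kcal/mol and divide by 1.364 for 298 K. The constant is the mean of the measured pKa minus that quantity over the nine analogues, and I will add it to the four new values. Leaving out each analogue in turn will give me an error estimate. No new jobs are needed.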